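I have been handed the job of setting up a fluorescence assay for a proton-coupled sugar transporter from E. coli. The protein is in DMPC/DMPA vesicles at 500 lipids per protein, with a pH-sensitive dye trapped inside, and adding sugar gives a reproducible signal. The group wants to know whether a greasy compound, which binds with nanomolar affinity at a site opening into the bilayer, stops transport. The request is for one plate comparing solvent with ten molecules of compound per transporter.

The signal arises when working transporters carry protons into the vesicles, so blocking it requires the compound to enter the bilayer and then find its site. My readout therefore depends on the lipid as well as on affinity. In DMPC/DMPA I should provisionally expect near-control rates at a tenfold excess, since such lipids can raise the required dose something like thirtyfold. The evidence for that is narrow, so I need to check it on this protein.

I will make a second batch in POPE/POPG (4:1), also at 500 lipids per protein. Both batches will get 1, 3, 10, 30, 100 and 300 molecules per transporter for an hour at room temperature, and I will divide each initial rate by that batch's solvent control.

The maximum membrane mole fraction is R/(R + L), with R inhibitors and L lipids per protein. My top dose gives 300/800, or about 38%, which could make vesicles leaky and mimic inhibition. I will build the assay around whichever mixture responds at a low dose, provided uninhibited transport holds up.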